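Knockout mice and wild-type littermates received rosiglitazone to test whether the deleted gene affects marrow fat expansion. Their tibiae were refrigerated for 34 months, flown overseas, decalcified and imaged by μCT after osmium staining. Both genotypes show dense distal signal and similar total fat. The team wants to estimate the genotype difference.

Each bright marrow voxel represents lipid that stayed inside the bone. When the proximal cortex ruptures, marrow escapes locally, so measured total = true total − proximal loss. The distal reading contains no loss term and therefore cannot expose the error, which can conceal a genotype difference.

Because the loss is unknown, proximal and total estimates must come from intact bones. Identify these before segmentation by checking blinded cross-sections for split walls with missing marrow. Then compare ruptured and intact bones regionally, matching sex and genotype. Let the images decide, since storage and flight remain unproven causes.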